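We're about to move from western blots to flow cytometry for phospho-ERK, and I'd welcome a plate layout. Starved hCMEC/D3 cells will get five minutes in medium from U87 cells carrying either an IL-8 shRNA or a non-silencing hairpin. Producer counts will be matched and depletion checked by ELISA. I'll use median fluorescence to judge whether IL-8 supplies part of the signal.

Lay out five conditions: serum-free, neat control, neat knockdown, control at 1:20 and knockdown at 1:20. Make both dilutions with 50 µL of harvest and 950 µL of serum-free medium.

U87 medium switches on ERK even when diluted fiftyfold, so neat samples may look alike whichever instrument reads them. At 1:20, expect IL-8 knockdown to remove part of the signal.

Subtract the serum-free median and report each pair separately. If the neat pair overlaps while the diluted pair separates, keep IL-8 under study and run your remaining plates at 1:20.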